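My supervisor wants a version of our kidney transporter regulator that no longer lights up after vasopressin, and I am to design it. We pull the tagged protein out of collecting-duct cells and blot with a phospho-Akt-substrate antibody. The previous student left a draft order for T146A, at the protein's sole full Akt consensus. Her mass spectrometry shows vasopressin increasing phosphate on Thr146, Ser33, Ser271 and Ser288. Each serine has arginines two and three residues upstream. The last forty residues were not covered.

Those arginine pairs ahead of the three serines catch my eye. They make PKA-type sites, and vasopressin raises cAMP in these cells. An Akt-substrate antibody can recognize such sites despite the missing arginine at −5. That gives me four candidates, so T146A alone will probably still light up. The order needs to include combined mutants.

First I will complete the inventory by digesting treated and untreated protein with a second protease to reach the missing tail. Any responsive site there with upstream basic residues joins the candidates.

Next I will build each single mutant, a set of intermediate combinations and the quadruple. I will blot them alongside wild type from both resting and stimulated cells, normalizing every phospho-band to the total protein pulled down. The share of the response left is (mutant stimulated − mutant resting) / (wild type stimulated − wild type resting). I have to measure this, because Thr146's better fit does not make it the largest contributor.

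I will keep stacking substitutions until the hormone adds nothing above background. Then I will check that the construct is still functional, starting with its localization and transporter binding. A silent quadruple would not prove that the antibody sees all four residues. If we want that claim, I must put each back alone.

For the endogenous protein, we will need an antibody to each phosphosite, checked against the corresponding mutant. I must not cross off Thr146 just because T146A retains a motif band.

Finally, naming the kinase takes its own experiment. I will compare a cAMP agonist with an Akt-activating stimulus, inhibit each kinase and follow established substrates to verify the treatments.

There is little mutant evidence to generalize from, so I cannot promise how many changes we will need. The intermediate combinations will tell me.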